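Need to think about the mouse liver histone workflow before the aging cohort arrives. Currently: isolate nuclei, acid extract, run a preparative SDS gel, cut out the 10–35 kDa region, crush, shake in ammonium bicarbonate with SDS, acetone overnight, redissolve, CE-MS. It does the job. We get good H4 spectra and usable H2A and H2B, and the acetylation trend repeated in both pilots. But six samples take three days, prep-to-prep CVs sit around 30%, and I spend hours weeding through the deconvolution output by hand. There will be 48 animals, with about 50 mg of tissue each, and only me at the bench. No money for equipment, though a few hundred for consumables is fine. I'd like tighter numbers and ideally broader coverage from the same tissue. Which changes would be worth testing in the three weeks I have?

I'll test replacing the acetone precipitation and dropping the gel. From basic SDS eluates, acetone can favor H4, lose H1 and add +98 Da satellites, probably through acetone condensation products. Colder or shorter incubations won't reliably help. I'll check my pilot spectra for that spacing. Acid extracts are already mostly histones, so skipping the gel should also cut time and scatter.

In week one, I'll split pooled spare liver and compare gel and gel-free preps in triplicate. I'll isolate nuclei with protease inhibitors and 10 mM butyrate and extract in 0.2 M sulfuric acid for two hours on ice. Both extract and gel eluate get 25% TCA for 30 minutes on ice, then two cold acetone washes, which are safer on an acidic pellet, before redissolving in water. If sulfate adducts (also +98 Da) or unstable currents appear, I'll add C4 or C8 tips.

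Week two goes to coverage, comparing loadings around 0.1 to 0.5 mg/mL. If H3 stays too crowded, propionylation and trypsin digestion of an aliquot is my fallback, and it adds site information. I'll also fix the deconvolution settings and script matching to a target mass list, reporting each form as a fraction of its histone's total. TCA can favor H1 over H4, so I'll check recovery on a gel.

Week three is a twelve-sample rehearsal, with repeat injections to separate instrument from prep variation. I'll go gel-free if CVs fall to about 15 to 20% and the acetylation trend holds, and use TCA either way. The cohort then runs as four age-balanced, randomized batches, each with a pooled control, and I'll freeze half of every extract.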